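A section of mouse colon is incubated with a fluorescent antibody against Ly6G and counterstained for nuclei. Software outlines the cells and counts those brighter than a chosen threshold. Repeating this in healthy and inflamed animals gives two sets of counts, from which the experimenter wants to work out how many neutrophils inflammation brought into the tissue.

An antibody labels whichever cells carry its target. Distal colonocytes strongly express Ly6G RNA and protein even in health, while proximal epithelium shows little or none. Thus, approximately:

Positive cells = neutrophils + Ly6G-positive colonocytes.

Subtracting healthy counts isolates recruitment only if the last term stays constant, but inflammation can expand that population and ulceration can destroy it. The term must therefore be removed cell by cell. Co-stain for EpCAM and neutrophil elastase, exclude EpCAM-positive cells, and count the remaining elastase-positive ones. Check that healthy distal colon then gives almost zero.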